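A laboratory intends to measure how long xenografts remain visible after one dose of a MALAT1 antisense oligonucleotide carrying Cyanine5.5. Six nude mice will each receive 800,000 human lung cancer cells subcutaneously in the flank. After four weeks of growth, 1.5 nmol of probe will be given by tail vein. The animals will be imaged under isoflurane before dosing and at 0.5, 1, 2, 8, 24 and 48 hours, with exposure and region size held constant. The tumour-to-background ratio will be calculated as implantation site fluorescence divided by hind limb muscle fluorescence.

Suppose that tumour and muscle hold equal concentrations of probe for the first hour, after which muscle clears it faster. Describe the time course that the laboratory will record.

Let's start with what we are dividing. Each region gives us probe fluorescence plus a little autofluorescence. Equal concentrations should give similar signals, and once muscle clears faster, the denominator falls faster than the numerator. The ratio can therefore climb while the tumour itself gets dimmer.

Could the optics spoil this? A raised tumour and a limb differ in thickness and absorption, and a flank region can pick up light from a nearby kidney. That could shift our early ratio away from exactly one. To hide the later rise, though, stray light would have to rival the signal from a superficial four-week tumour, which is unlikely with the region drawn clear of the kidney.

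We should also consider the autofluorescence floor. As muscle empties, its reading stops falling, so further loss from the tumour pulls the ratio down. A dose of 1.5 nmol should be well above that floor early on, so this affects the tail of the curve, and our pre-dose images tell us when we are approaching it.

So we expect a ratio near one before dosing, and still near one at 0.5 and 1 hour, although both sites will be much brighter. It should begin rising by 2 hours and show clearer contrast at 8 and 24 hours as absolute fluorescence fades. It will eventually level off and return towards one as the tumour signal nears baseline. The peak's height and timing, and whether that decline starts by 48 hours, depend on clearance rates we have not been given.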